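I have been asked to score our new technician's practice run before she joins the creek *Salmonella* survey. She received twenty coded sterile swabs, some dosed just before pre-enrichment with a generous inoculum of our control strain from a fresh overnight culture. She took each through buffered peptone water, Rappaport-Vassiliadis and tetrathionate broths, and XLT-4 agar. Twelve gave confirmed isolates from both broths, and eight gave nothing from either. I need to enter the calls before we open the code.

I will score the twelve as positive and the eight as not detected, straight from the broth plates. With creek swabs, I would first want the pre-enrichment streaked directly onto XLT-4, because both broths can miss culturable *Salmonella* from surface water, possibly through stress on the cells. These swabs, though, received plenty of a healthy control strain that never sat in a creek, and such cells grow well in both broths. The usual reading holds, so I can enter the calls and check them against the code.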